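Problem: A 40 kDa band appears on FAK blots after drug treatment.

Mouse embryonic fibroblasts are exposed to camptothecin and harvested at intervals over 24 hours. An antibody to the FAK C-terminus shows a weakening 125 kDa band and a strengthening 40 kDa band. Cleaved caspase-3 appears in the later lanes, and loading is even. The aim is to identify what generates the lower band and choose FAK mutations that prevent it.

Possible cause: DNA damage can induce FAK-related non-kinase (FRNK) from a promoter inside the FAK gene while FAK itself is independently lost. FRNK matches FAK from methionine 693 onward, so neither size nor this antibody reliably separates it from a fragment. Active caspases do not settle the matter.

Action: Postpone the mutants, since endogenous FRNK would appear whichever one you expressed. Step 2 is the most informative test.

1. Map the antibody epitope against the internal transcription unit, and pick a harvest time with a clear lower band.
2. Treat cells that lack full-length FAK but retain the FRNK unit. Check the allele: disruption of an upstream exon spares FRNK. If the band still appears, it cannot be a FAK fragment.
3. Repeat the treatment with QVD-OPh or in Bax/Bak double-knockout cells, and confirm that caspases are blocked. FRNK should persist.
4. Add actinomycin D at 0.2 µg/mL or cycloheximide at 5 µg/mL with the drug. Both suppress FRNK, but both can alter apoptosis, so this result cannot stand alone.
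5. Run RT-PCR for FRNK's unique noncoding first exon, a FAK-only region and a shared region. Induction predicts a rise, no change and a rise, respectively. Shared primers alone cannot identify the transcript.
6. Delete the FRNK-specific noncoding region. The band should disappear while FAK expression is preserved.

Investigate FAK loss separately. Protection by E64d and colocalization with LAMP2 would suggest lysosomal degradation, although E64d also inhibits calpains.

Many cell lines do not induce FRNK, and real cleavage does occur. If the band needs both FAK and caspases and the FRNK transcript stays flat, proceed to site mapping. With blots alone, report a 40 kDa C-terminal immunoreactive band consistent with induced FRNK, and list FAK loss and caspase activation as concurrent observations.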